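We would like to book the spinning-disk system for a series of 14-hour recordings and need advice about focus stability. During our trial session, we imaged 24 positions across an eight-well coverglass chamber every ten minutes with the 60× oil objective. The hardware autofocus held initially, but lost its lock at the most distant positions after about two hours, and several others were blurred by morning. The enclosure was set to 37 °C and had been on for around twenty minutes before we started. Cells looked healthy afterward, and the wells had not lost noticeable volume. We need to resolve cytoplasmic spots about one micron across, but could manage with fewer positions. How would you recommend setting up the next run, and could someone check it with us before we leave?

Thermal drift is the likeliest cause, as twenty minutes is too short a warm-up. Preheat the enclosure for at least three hours, then let the mounted chamber settle for 30 to 45 minutes before setting focus offsets.

Losing distant positions also suggests thinning oil or a tilted chamber. Clamp it flat, spread 37 °C oil across the travel area, slow the stage and use about twelve positions in adjacent wells. Five slices 0.5 µm apart add some insurance.

Watch the first hour. Blur everywhere suggests temperature, whereas failure after long moves suggests oil or tilt. If that persists, a 40×/0.95 air objective should resolve your spots.

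When booking, include the warm-up and request a staff check of the first cycles, starting early enough to recheck after two hours.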